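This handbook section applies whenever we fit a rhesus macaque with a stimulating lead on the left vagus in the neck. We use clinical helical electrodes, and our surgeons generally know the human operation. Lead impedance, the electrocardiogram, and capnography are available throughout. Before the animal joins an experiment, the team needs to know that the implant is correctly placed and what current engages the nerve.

The responses on the monitor come from everything inside the coils. In macaques, that can include the sympathetic trunk, which usually accompanies the vagus and is fused with it in a sizable minority. Cuffing the nerve intact, as in humans, may then accelerate the heart.

1. Open the carotid sheath and bluntly free about 3 cm of vagus with vessel loops, giving room for inspection.
2. Follow the trunk under magnification from end to end, because it can join partway. An apparently missing trunk suggests fusion.
3. Separate the nerves. This step matters most. If they are merged, delicately open the common adventitia or epineurium and spare the fascicles, since preserving that layer would keep both in the cuff.
4. Place both contacts and then the anchor, checking that each excludes the trunk. Helices of 2 mm inner diameter suit animals of about 8–12.5 kg.
5. Confirm an impedance near 2.4 ± 1 kΩ at 1 kHz. This checks only the electrical connection.
6. Before closing, allow spontaneous breathing under propofol, which preserves the respiratory response.
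7. Deliver biphasic pulses at 30 Hz and 100 µs per phase for 30 seconds, with at least 30 seconds of rest on either side. Slowing takes about 15 seconds to emerge.
8. Work upward from 0.2 mA, calculating 100 × (rate − baseline) / baseline. Accept a repeatable respiratory fall exceeding 20%, usually at 0.8–1.2 mA. Do not push for bradycardia, because the heart normally slows very little.
9. If the heart speeds up, look for enclosed sympathetic tissue, reseat, and retest.
10. From about two weeks, recheck awake with 10-second trains and nasal capnography. Expired carbon dioxide falls at roughly 0.5–1 mA and is more dependable than rate. Stop at any discomfort.

These values rest on few animals, so establish each animal's own threshold. They may not transfer to the right side, other anesthetics, or other species. Passing does not prove purely vagal stimulation, because the vagus itself can carry sympathetic fibers.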